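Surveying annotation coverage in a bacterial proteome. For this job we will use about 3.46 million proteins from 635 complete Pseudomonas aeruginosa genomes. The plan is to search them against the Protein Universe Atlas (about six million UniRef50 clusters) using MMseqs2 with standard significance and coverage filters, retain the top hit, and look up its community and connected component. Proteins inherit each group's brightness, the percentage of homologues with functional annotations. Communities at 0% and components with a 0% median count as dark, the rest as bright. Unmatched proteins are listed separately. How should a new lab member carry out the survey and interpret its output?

UniRef50 groups sequences at about 50% identity, and the Atlas links these clusters into components, subdivided into communities. Brightness therefore describes a whole group of homologues, and the top hit serves only to locate that group.

Could relying on one hit make known proteins look dark? They would have to match best to a community with no annotation at all. Because P. aeruginosa is heavily represented in UniProt, most matched proteins will hit their own cluster or a close relative, alongside their annotated homologues. Occasional misassignments should barely move the totals, so the top hit is adequate.

Run MMseqs2, recording the database version and filters, and keep each protein's highest-scoring passing hit. Join it to its community and component, then apply the darkness rules. Report dark and bright counts and percentages at both levels, stating the denominator and listing unmatched proteins separately.

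Read a dark community as a family without functional annotation, and a dark component as a broader group that is mostly unannotated. Bright means that at least some homologues are annotated.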